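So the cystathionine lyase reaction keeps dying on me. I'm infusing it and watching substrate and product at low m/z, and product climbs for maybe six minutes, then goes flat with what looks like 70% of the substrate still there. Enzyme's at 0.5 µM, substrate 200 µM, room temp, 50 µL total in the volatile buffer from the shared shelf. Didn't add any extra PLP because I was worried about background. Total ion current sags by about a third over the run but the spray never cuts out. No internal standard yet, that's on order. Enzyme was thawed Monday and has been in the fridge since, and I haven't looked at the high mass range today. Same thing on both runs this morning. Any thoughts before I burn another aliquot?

My first suspect is enzyme inactivation through PLP loss. Check these in order:

1. Add 5 µM PLP to any leftover reaction, which should give little background. A restart implicates the cofactor, so preincubate with it next time.
2. Measure the buffer pH. Ammonium acetate is often near 6.8 and barely buffers there, so make it fresh at about pH 8.
3. Compare product/substrate ratios, since falling ion current can hide turnover. Spray leftovers from a fresh tip, where more product would implicate the infusion.
4. Add more enzyme. If only that restarts it, thaw a new aliquot. If nothing does, suspect inhibition by cysteine, if that's your product, and use initial rates.

As a fallback, run it in a tube and quench timed samples with formic acid.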